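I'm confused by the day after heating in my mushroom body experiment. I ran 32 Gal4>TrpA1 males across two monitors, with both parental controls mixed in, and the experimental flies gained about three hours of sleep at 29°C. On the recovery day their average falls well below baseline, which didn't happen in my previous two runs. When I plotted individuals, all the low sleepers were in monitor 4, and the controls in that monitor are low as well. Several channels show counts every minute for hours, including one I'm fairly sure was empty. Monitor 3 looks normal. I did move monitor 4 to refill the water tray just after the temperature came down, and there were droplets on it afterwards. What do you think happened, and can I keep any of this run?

Water almost certainly got onto monitor 4's sensors or connector and caused false counts, which erase scored sleep. The low controls, the timing and the counts in an apparently empty channel all fit. You can keep much of the run:

- Keep all of monitor 3, using its own controls.
- Keep monitor 4's baseline and heating data, provided the suspect channel reads zero until the move.
- Exclude all of monitor 4 from the move onward, including channels that look normal, since occasional false counts can't be reliably filtered out. Record the reason and cutoff time.

Then recalculate recovery from monitor 3 alone, comparing each fly with its own baseline. With roughly half the flies, treat it as supporting your previous two runs, and repeat if recovery is a key claim.

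Unplug monitor 4, remove the tubes and let it dry for a day or two. Run it empty overnight, when every channel should read zero. If counts persist, swap the cable, then ask the manufacturer about cleaning or repair. If it only misbehaves after cooling, suspect condensation and reduce the humidity.

Next time, put the tray below the monitors where you can refill it without moving them, and leave one labeled empty channel in each to flag false counts.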